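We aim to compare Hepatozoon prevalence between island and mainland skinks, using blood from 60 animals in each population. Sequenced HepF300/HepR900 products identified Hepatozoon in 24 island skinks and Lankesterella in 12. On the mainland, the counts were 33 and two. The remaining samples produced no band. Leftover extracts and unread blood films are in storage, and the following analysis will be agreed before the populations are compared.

Each sequence arises from whichever template comes to dominate the PCR. In a skink carrying both parasites, these primers tend to amplify Lankesterella at the expense of Hepatozoon, which can vanish from the trace. Because Lankesterella reads are commoner on the island, comparing raw counts could create a false difference.

We will therefore treat all 14 Lankesterella animals as unresolved for Hepatozoon. Detected prevalence currently spans 24/60 to 36/60 on the island and 33/60 to 35/60 on the mainland, so even the direction is unsettled.

Their extracts will be reamplified with hemogregarine-specific HEMO primers and their films searched for gamonts. A sequence-confirmed product or a positive film will establish hemogregarine infection. Only a negative molecular retest will justify "not detected," as films miss sparse parasites.

We will then apply Fisher's exact test, assigning any remaining unresolved skinks to both extremes. If feasible, qPCR of all extracts will recover light infections. Support for this masking comes from few animals, so we will also check our reaction on prepared mixtures.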